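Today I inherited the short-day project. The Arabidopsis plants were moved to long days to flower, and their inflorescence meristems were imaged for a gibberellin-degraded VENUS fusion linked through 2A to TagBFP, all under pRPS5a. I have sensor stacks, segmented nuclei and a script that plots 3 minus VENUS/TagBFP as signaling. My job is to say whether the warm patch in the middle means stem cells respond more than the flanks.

The script paints any low ratio warm. But VENUS-2A-TagBFP under this promoter has a low central ratio even when there is no degron, so I'd expect some patch regardless of gibberellin. These stacks alone can't tell me how much.

I need nondegradable plants with otherwise matching construction. An insensitive degron would be closest, but such constructs can be silenced, so I'll get a degron-free version too and check expression in the generation I image. Both control and sensor must go through the same day-length shift and microscope settings. Applied gibberellin should lower only the sensor's ratio.

Using L1 nuclei, I'll normalize each control to its peripheral median, align centers and primordia, and average in bins fine enough to resolve the stem cells. That gives B(x), and the script becomes 3 − R/B(x). I'll display B too, since assuming equal multiplicative bias is untested.

For the verdict, I'll divide the sensor's mean raw center/periphery ratio by the control's and bootstrap plants. Unless that is convincingly below one, I won't claim a stronger stem-cell response.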